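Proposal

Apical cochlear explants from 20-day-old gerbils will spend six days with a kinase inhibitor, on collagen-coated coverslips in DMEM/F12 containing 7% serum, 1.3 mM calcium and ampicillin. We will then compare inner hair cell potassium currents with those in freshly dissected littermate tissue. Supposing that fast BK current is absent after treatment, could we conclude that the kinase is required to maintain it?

Review

The treated cells differ from the reference in spending days away from their native environment. Where a differentiated state depends on a standing signal, removing that signal can undo it without any drug. In this design, millimolar calcium shuts most resting transducer channels, withdrawing the depolarisation that keeps inner hair cells mature. An inert compound would produce the proposed result, and the kinase would be wrongly credited.

These cells can be recorded for at least eight days, but in ordinary medium their fast BK current disappears by about day 5. The immature inward rectifier also returns, reaching about 100 pA by day 8.

Please lower free calcium to about 40 µM with roughly 2.2 mM HEDTA, verified in your medium. This increases resting transducer current and preserves more BK. Because protection may be partial, include vehicle controls cultured for the same six days, alongside the acute tissue. Only a loss beyond that in the vehicle group can be attributed to the inhibitor. Before attributing it to the kinase, also check that the compound does not itself block transduction.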